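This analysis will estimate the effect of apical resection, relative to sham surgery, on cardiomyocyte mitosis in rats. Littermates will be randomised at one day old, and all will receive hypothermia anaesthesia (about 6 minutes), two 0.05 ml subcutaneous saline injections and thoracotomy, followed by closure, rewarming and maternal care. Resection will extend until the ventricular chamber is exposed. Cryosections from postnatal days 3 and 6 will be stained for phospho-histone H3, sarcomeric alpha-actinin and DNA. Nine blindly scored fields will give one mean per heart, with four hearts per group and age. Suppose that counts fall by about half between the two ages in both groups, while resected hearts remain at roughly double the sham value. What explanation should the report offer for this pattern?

Phospho-histone H3 marks nuclei in late G2 and mitosis, and alpha-actinin assigns them to cardiomyocytes, so each count is a snapshot of cardiomyocyte mitotic activity. In rats, this activity normally declines over the first postnatal week as the cells become binucleate and leave the cell cycle. Chilling, thoracotomy and handling might shift it somewhat, but randomised littermates in both groups receive all three, and sampling comes two to five days later. Any lingering effect is shared and cannot by itself produce a twofold gap. Sham surgery is therefore the appropriate baseline for the effect of removing the apex.

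The report should explain the pattern as an injury-induced increase in cardiomyocyte mitosis superimposed on the normal developmental decline. Resection roughly doubles mitotic activity at both ages, while maturation halves it in both groups. Taking the day 3 sham value as 1, shams fall from 1 to 0.5 and resected hearts from 2 to 1. The proportional response thus persists through day 6, without preventing the decline with age.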